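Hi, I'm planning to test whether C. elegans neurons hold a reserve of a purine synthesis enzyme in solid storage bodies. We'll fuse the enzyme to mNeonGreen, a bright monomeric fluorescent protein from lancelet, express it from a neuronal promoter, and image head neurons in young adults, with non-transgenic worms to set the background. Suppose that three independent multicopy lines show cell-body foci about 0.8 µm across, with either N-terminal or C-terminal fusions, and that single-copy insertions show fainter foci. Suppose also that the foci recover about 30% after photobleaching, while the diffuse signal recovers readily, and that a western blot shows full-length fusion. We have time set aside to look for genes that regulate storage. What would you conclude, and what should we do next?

These foci look reproducible, but I need to work out what they are reproducing. Non-transgenic worms deal with autofluorescence, and three lines make an accident of one array unlikely. Getting foci with either terminus argues against one blocked end of the enzyme. The blot argues against wholesale cleavage, although a small cleaved pool could escape notice.

Does single-copy expression dispose of overloading? I don't think so. A neuronal promoter can still exceed the enzyme's own, and fainter foci are what I would expect from either storage or dose-dependent deposition. A 0.8 µm sphere holds about 0.3 femtolitres, against perhaps 10 for a small cell body. At tenfold enrichment it needs only about a quarter of the cell's fusion protein. In a neuron that never dilutes its contents by division, slow accumulation over a few days could supply that.

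The 30% recovery tells me that much of the material exchanges slowly during the measurement. A solid reserve could behave that way, but so could an aggregate or protein enclosed in a degradative compartment. Recovery of the diffuse signal shows only that the soluble pool moves.

What every positive observation shares is mNeonGreen. I know it as monomeric in solution, but that doesn't establish how it behaves over days in a worm neuron. It could form deposits itself, or add weak contacts to an enzyme that already oligomerises, as many purine enzymes do. Switching ends would fix neither, and worms without the transgene test neither. A screen could then spend months finding genes that handle a foreign protein.

I conclude that the fusion forms slowly exchanging foci, with storage unproven and a tag artefact a substantial risk. I would hold the screen and express mNeonGreen alone from the same promoter at comparable brightness, since similar foci would undermine the assay. Because a negative result would not clear the fusion, I would also stain the endogenous enzyme, using an antibody or a small epitope knock-in, in worms lacking mNeonGreen. Only if the bodies appear there would I start looking for their regulators.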